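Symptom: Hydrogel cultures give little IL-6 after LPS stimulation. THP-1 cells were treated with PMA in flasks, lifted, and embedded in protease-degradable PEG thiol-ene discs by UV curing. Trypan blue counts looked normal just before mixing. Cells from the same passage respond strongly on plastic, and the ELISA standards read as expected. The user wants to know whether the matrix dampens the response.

Recast the gels with untreated suspension monocytes, and only then differentiate them, using 200 nM PMA for 72 hours. Macrophages matured on plastic can die after a cure that monocytes withstand, so weak IL-6 may simply mean few survivors. Radical sensitivity is suspected, although lifting injury or unsuitable adhesion ligands may contribute. A count taken before mixing cannot reveal this loss.

1. Cast 20–40 µL discs at 5 million monocytes/mL with 2 mM LAP. Cure for two minutes at 365 nm and 10 mW/cm².
2. Give each disc its PMA in 500 µL of RPMI with 10% serum, leaving some discs untreated.
3. After 72 hours, wash at least twice and switch to PMA-free medium before adding LPS.
4. Count live and dead cells in confocal stacks on days 1, 3, and 7, and express IL-6 per viable cell.
5. Confirm that collagenase-released cells resemble flask-differentiated macrophages in CD11b and CD68 staining.

Not every laboratory sees this problem, so stain discs prepared in your original order alongside the new ones.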